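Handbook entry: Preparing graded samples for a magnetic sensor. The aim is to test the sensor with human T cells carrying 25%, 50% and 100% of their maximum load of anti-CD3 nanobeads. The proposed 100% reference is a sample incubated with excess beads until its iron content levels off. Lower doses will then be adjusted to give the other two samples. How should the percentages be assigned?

Verify the reference first, because every percentage inherits its error. With 150 nm X-Zell HMX beads on T cells, one incubation can plateau at a third to a half of the attainable load despite excess beads. A nominal 50% sample could then be only 17–25% loaded. Other products may differ, so check yours.

1. Incubate 10^6 cells with 16 µg of beads in 100 µL of PBS with 5% BSA for 30 minutes at 4 °C, mixing every 10 minutes. These amounts are a starting point for other beads.
2. Pellet and repeat with 48 µg, then 16 µg per round, since added beads can lift the first plateau. Rounds aren't proven superior to one incubation of equal total dose and time.
3. Assay washed cells after each round, subtracting identically treated antigen-negative cells, because background accumulates.
4. Include an extra round and a higher dose to confirm that loading has stopped rising.

Define that final specific load as 100%, and divide each sample's specific load by it to assign its percentage.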